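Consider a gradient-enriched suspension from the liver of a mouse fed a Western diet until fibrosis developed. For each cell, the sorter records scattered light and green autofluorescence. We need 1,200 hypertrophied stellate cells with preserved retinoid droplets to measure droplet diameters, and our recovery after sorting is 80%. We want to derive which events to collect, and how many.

The green detector sums light over a whole cell. A cell with discrete fluorescent droplets and an opaque cell glowing throughout can therefore both register as bright, so fluorescence purity cannot establish intactness.

Side scatter also sums contributions. Droplets raise it, which suggests choosing the maximum, but the highest-scatter cells mostly emerge opaque. The useful region must therefore have a green floor and a **scatter ceiling**, enclosing the medium band.

Logarithmic axes compress high values, so resolve this band on linear side scatter. Prefer the 561 nm signal, which avoids fluorescence excited at 488 nm.

Since neither signal shows morphology, test-sort medium and high bands and examine 100–200 cells each by phase contrast and fluorescence. Place the ceiling where opaque cells begin to prevail. This check matters because the pattern is established in only one model on one sorter.

Sorting M events then delivers M × f × r intact cells, with intact fraction f and recovery r. Taking f as roughly half, we need at least 1,200/(0.5 × 0.8) = 3,000 events, used that day.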